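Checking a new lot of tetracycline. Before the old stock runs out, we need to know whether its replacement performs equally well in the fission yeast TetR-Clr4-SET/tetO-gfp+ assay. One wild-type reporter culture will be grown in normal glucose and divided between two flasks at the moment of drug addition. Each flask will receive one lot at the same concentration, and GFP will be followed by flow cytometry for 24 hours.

A release curve reflects both how silenced the cells were at the outset and what happened afterward. This causes trouble with git3Δ or low glucose, which weaken silencing of this reporter before tetracycline is added. In those cases, the starting defect is reported and inheritance is left unresolved. Here both flasks come from one culture at the moment of release, so they share a starting state and can be compared directly.

1. Measure GFP just before dividing the culture. This sample is time zero for both flasks.
2. Mix, split and add the two lots at once. Keep the medium, temperature and shaking alike, so that the lot is the only difference.
3. Sample both flasks at the same times, with the same cytometer settings and size gate, so that the readings are comparable.
4. Overlay the time courses without rescaling, since they begin at the same point. Wild-type cells should regain GFP over 24 hours.
5. Attribute a reproducible difference to the lots. If the curves agree, put the new lot into use.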